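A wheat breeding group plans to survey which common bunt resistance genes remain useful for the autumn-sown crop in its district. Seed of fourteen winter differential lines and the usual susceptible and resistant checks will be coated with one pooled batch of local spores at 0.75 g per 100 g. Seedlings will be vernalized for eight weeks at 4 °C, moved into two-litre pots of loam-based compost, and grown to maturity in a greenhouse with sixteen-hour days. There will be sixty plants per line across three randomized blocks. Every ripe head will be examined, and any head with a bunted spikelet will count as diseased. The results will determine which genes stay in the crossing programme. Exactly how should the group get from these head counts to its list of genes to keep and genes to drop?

The conventional route is to divide diseased heads by total heads for each line, confirm heavy disease in the susceptible check, and call a gene effective at 10% or less. Several things could make that list misleading.

Failed inoculation would show in the susceptible check, and randomized blocks handle bench position. Examining every ripe head catches partial bunting. Heads on one plant are not independent, so borderline percentages are less precise than they look. Pooling could dilute rare virulence, which limits conclusions to the population sampled.

The larger assumption is that each gene behaves in this greenhouse as it does in an autumn-sown field. Bunt develops only if the fungus reaches and keeps pace with the growing point, and both that race and the expression of resistance can depend on temperature and plant development. Artificial vernalization followed by long days might let some lines escape, or weaken resistance that would hold outdoors. The checks could behave perfectly in either case, because they cannot speak for the other genes. Nothing planned measures this, and a wrongly dropped gene would probably never be retested.

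The group should therefore use the greenhouse counts for a provisional list only. It should calculate the percentage of diseased heads by line and block, requiring roughly 50% or more in the susceptible check and little or none in the resistant one. As the single addition, it should sow the same inoculated seed lots in replicated short rows in the district at the normal autumn date, and score them identically.

Genes whose lines stay at or below 10% in both settings are kept, and those clearly above it in both are dropped. Where results conflict, a field test with adequate check infection takes precedence, while borderline genes stay for another season. Most lines will probably agree, but confidence in any single greenhouse verdict is only moderate until the field rows are read.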